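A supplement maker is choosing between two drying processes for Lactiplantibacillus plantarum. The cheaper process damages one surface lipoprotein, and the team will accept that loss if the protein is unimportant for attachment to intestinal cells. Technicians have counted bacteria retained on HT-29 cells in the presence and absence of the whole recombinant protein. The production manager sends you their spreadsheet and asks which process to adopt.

**Question 1. Would a failure to lower the counts justify the cheaper process?**

No. The whole protein may bind HT-29 cells through one region and the bacteria through another, fastening additional bacteria to the monolayer. This can outweigh its blocking effect so heavily that a true adhesin raises counts by an order of magnitude. Adding more may worsen the problem. Unchanged counts are also inconclusive, since the effects could offset each other, although exact cancellation over a dose range is unproven. Nobody knows how widespread this bridging is, so check the protein in hand.

**Question 2. What experiment should you request before advising?**

Request competition with a fragment proven to bind the cells and leave the bacteria alone. Have the technicians stain cells and intact bacteria separately with tagged protein and compare each with antibody alone by flow cytometry. If only the cells stain, truncation is unnecessary. If both stain, they should use a structure prediction to isolate the ligand-binding domain, first removing the N-terminal region beyond the signal peptide. They must repeat both stains and revise the construct until only host binding remains. Even faint bacterial binding can spoil the test.

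They should then run fragment, whole protein and an unrelated protein together, adding each with the bacteria for an hour. Doses start at 0.1–10 µg/ml and rise if the fragment has not saturated the cells. R is bacteria per cell relative to the unrelated control, and percent inhibition is 100 × (1 − R).

**Question 3. How would the outcome guide the purchase?**

Inhibition by the fragment favors preserving the protein, and simultaneous enhancement by the whole protein points to bridging. Paralogs might use the same sites, so seek deletion and complementation if practical. Enhancement alone settles nothing. No change with a validated, saturating fragment suggests that other adhesins suffice on HT-29, but test a second line before endorsing the cheaper process.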